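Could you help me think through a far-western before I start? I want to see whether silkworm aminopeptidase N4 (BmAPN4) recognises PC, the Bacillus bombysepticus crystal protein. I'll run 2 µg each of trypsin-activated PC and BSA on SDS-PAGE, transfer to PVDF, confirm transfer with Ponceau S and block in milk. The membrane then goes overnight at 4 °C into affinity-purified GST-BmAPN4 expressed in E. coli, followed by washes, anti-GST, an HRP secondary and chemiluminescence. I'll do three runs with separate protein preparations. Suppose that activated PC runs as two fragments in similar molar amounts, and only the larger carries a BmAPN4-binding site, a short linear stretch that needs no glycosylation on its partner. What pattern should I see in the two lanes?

Let's follow the probe onto the membrane. SDS-PAGE separates and unfolds the two PC fragments, which would worry us if binding needed a folded surface or both pieces together. A short linear site should survive, though, and since glycosylation isn't needed, making BmAPN4 in E. coli doesn't remove anything essential to this interaction. Roughly a microgram of each fragment is ample for chemiluminescence.

Could we get a band because GST or an antibody sticks to PC? BSA wouldn't exclude that, since it is a different protein. But to change our pattern, the sticking would have to survive milk blocking and washing at a strength approaching the real interaction. GST is usually a quiet tag, and nothing here suggests otherwise. General membrane binding would give us haze, while the smaller fragment offers a useful internal comparison for stickiness. A duplicate strip probed with GST alone would confirm the attribution.

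So we should see one chemiluminescent band in the PC lane, aligned with the larger fragment, and little or nothing at the smaller fragment. The BSA lane should be blank. Ponceau should show both PC fragments and BSA at about 66 kDa, confirming that the unlit proteins did transfer.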